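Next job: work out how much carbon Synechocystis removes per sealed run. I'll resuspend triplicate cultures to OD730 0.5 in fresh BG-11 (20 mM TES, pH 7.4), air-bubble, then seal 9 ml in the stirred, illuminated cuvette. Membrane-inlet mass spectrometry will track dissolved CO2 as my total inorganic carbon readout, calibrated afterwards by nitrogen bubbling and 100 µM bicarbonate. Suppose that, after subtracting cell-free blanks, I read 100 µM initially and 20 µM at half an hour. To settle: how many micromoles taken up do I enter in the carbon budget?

I start with the arithmetic: a fall of 80 µM in 9 ml is 0.72 µmol. Only about 7% of the inorganic carbon is CO2 at pH 7.4, but calibrating with bicarbonate in the same medium already converts the signal to total carbon, so I shouldn't multiply again.

That conversion needs a steady pH. Consuming 80 µM bicarbonate, with some nitrate assimilation, releases roughly 0.1 mM base. Against that, 20 mM TES near its pKa buffers about 11 mM per pH unit. I get a rise of about 0.01 units, changing the CO2 fraction by 2%, or less than 1 µM on my final reading. I can dismiss that.

Next I wonder whether the cells draw CO2 down faster than bicarbonate replaces it. Uncatalysed equilibration takes roughly 20–30 seconds, while average uptake is about 0.044 µM per second. If all uptake were as CO2 and continued at that rate, CO2 would sit about 1 µM below equilibrium, making total carbon read roughly 12 µM low and actual uptake about 0.6 µmol. But Synechocystis also imports bicarbonate, and uptake should be slowing by the end, so I expect an error nearer a few micromolar, or 5–10% of the answer. Carbonic anhydrase in one run would check this if I needed finer accuracy.

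Finally, any trapped air would supply carbon that a cell-free blank misses. Air holds only about 0.017 µmol CO2 per millilitre, so a bubble is negligible. I would need several millilitres of headspace before it shifted the result by a tenth.

With the cuvette closed down to the liquid, I enter 0.72 µmol carbon, realistically about 0.7 µmol, as net uptake per 30-minute run.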